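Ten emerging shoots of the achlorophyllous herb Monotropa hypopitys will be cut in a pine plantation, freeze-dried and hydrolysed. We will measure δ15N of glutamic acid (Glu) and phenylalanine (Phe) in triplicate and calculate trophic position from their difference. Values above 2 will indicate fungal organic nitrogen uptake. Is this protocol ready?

The test treats one member of a pair as stationary. If that member responds too, the gap misrepresents its partner. Mutant B cells, for example, can look exceptionally fast-dividing because they slow the normal cells used for comparison. Here the comparator is Phe, and its rise would push the position to around 1, giving a false negative.

Limited measurements put mycoheterotroph Phe 11–20‰ above the fungus, with Glu almost unchanged, so the difference looks autotrophic. Revise before running:

1. Sample shoots, several autotrophs and fungal tissue in replicate 2 × 2 m plots.
2. For each amino acid separately, subtract the plot's autotroph mean from the shoot value.
3. Calculate shoot minus fungus likewise.
4. Treat uptake as supported if both clearly exceed the autotrophs and Phe exceeds the fungus by more than Glu does.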